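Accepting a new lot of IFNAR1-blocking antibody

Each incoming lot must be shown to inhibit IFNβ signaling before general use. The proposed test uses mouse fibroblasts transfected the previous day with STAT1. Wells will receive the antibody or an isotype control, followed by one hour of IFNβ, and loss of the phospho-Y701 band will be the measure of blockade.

1. Use untransfected cells wherever possible. Overexpressed STAT1 can be phosphorylated even when IFNAR1 is absent, so a good antibody could leave a strong band.

2. Probe total STAT1 alongside phospho-Y701, because reduced abundance can resemble blockade.

3. If transfection is required, qualify it first. Run untransfected, empty-vector and STAT1 wells with and without IFNβ. The background is documented in just one mouse fibroblast setting, without quantification. Some human lines give clean results, and nobody can yet say why.

4. Duplicate those wells in IFNAR1-knockout cells. An untreated band with STAT1 but not empty vector is signal that receptor blockade cannot remove.

5. If resting signal is strong and induction weak, reduce the plasmid toward endogenous expression and repeat steps 3 and 4, since lowering expression has not been shown to cure this.

6. Test the lot on transfected cells only if they show little resting signal and clear induction. Otherwise, accept it if it suppresses induced endogenous phospho-Y701 relative to the isotype control.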